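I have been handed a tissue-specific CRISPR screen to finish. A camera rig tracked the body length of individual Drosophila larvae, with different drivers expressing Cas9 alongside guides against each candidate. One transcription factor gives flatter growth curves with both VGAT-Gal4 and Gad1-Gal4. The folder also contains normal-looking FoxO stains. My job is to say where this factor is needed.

Using Cas9 doesn't change where these drivers express. Their larval populations differ and are only partly GABA-positive, and VGAT-Gal4, unlike Gad1-Gal4, hits the insulin-producing cells (IPCs). My matching curves could therefore have separate origins. IPCs may alter growth without shifting FoxO, so they still need testing.

I'll drive Cas9 with Ilp2-Gal4, then see whether adding Ilp2-LexA and LexAop-Gal80 rescues the VGAT-Gal4 animals relative to matched controls. Rescue would implicate IPCs. That protection is untested, and early edits are permanent, so I must stain IPCs to confirm the protein survives.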